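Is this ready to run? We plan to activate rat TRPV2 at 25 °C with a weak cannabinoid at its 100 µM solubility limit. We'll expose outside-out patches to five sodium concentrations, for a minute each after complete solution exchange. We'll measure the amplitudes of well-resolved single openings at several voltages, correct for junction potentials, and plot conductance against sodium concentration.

Timed steps with a weak stimulus always make me ask whether the measured quantity has had time to arrive. If it builds gradually, each point comes out low and the curve is misshapen. Whole-cell cannabinoid currents through TRPV2 can build for minutes at your temperature, even in sensitized cells. For an agonist EC50, you would prime once to about 60 °C without drug and record at 42 °C.

That error needs a signal that accumulates as channels become more active, and you aren't measuring one. The height of a single opening reflects ion flow through a pore that is already open. Sluggish activation changes how many events you collect, but the current through each follows the sodium present at that moment. Go ahead at 25 °C as planned, and take each conductance from the slope of amplitude against voltage.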